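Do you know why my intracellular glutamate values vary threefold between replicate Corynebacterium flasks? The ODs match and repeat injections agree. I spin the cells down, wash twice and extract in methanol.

My best bet is that you're losing glutamate during the washes. Corynebacterium releases it through mechanosensitive channels when the osmolarity drops, and cold shock can add to the leakage. With water or dilute buffer, small differences in handling time can then produce large differences in what remains. Your matching injections put the variation upstream of the instrument.

To check, split one flask into nine aliquots and process three each with zero, one and two washes. Measure the medium and washes as well as the pellets. If the washes contain more glutamate than leftover medium can explain, the cells are leaking. Scatter within that one flask also confirms that handling is responsible.

I'd switch to fast filtration. Collect about 1 to 2 mg of dry biomass on a 0.45 µm filter and rinse once with a few mL of saline at culture temperature, matched to the medium's osmolarity. Ordinary 0.9% saline is too dilute for a medium such as CGXII. Plunge the filter into cold methanol within about 30 seconds, handling one sample at a time. If you can't filter, spin briefly, skip the washes and subtract the glutamate in the trapped medium, although this works poorly when the cells secrete a lot.

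If scatter persists without leakage, incomplete extraction is next, since the cell envelope is tough. Extract the residue again, and if that yields more than about 10% extra, add bead beating or use boiling 75% ethanol for three minutes. An internal standard in the solvent, such as labelled glutamate for MS or norvaline for derivatized HPLC, will correct for later losses.

If aliquots agree but flasks still differ, look at the cultures. Oxygen supply, biotin limitation and detergent residue can all change glutamate production at similar ODs, so use identical, well-rinsed flasks with equal volumes of one medium batch, and harvest in mid-exponential phase.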